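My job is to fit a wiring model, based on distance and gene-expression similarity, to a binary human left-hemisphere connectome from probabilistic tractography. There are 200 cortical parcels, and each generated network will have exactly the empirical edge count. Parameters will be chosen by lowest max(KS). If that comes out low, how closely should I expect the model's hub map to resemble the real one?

Unequal density is the obvious worry, but the fixed edge count removes it. What bothers me is that we select on histograms and then ask for a map. Histograms forget which item had which value, so rearrangements that roughly preserve their shapes go almost unpunished.

Here a model could produce the right number of highly connected parcels in the wrong places, and we'd credit gene expression with explaining hubs that it had missed.

In these networks, the lightly punished errors are the long ones. Length-matched rewiring of short edges raises max(KS) more, probably by breaking triangles, whereas rewiring long edges shifts hubs more. A low score therefore speaks mainly for local structure. I expect half or more of the short edges to be recovered, under a tenth of the long ones, and a poor hub map.

I'll report shared edges divided by empirical edges separately below 30 mm, from 30 to 90 mm and above 90 mm, with each band's false fraction. Any claim about hubs will require a degree rank correlation within the range for pairs of real people at our parcellation and density.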